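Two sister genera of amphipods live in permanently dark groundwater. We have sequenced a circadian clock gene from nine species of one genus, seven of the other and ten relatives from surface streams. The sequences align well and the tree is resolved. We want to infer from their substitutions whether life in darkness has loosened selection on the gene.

Let each genus accumulate substitutions with dN/dS given by ω = ω(surface)^K, using its own exponent, K₁ or K₂. Pooling imposes K₁ = K₂. With roughly quadratic log-likelihoods,

K(pooled) ≈ (w₁K₁ + w₂K₂)/(w₁ + w₂),

where each weight measures that genus's information. Large w₁ with K₁ > 1 can thus yield significant intensification although K₂ < 1.

Consequently, estimate each exponent in its own RELAX run, specifying the surface reference and leaving the sister genus unlabelled. Correct both p-values for multiplicity. If the exponents fall on opposite sides of 1, report both instead of the pooled value.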